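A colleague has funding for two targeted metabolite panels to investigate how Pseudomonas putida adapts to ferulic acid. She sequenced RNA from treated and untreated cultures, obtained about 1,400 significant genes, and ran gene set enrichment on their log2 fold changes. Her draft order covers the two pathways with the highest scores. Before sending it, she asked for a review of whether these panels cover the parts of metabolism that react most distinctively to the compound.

Choosing the top pathways by log2 fold change (LFC) is routine, but it favors genes that swing widely under many conditions. A normally steady biosynthetic pathway could be making an exceptional shift and never get a panel. Hold the order until this transcriptional plasticity (TP) is accounted for.

Collect several hundred P. putida RNA-seq samples spanning diverse conditions. Filter out short or poorly detected genes and sparse samples, then calculate TMM-normalized RPKM. Fit the genes' standard deviations of log2(RPKM + 1) against their means by LOESS (span 0.7). TP equals the residual plus the average fitted value.

If |LFC| rises with TP among her significant genes, fit log10|LFC| on log10(TP), with span 0.5, separately for induced and repressed genes. Rerun enrichment on sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fit. Absolute scores should no longer track TP.

Choose panels after comparing the adjusted, LFC, and Wald rankings. Support for newly surfaced pathways is still thin, so pilot a few metabolites before committing the budget.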